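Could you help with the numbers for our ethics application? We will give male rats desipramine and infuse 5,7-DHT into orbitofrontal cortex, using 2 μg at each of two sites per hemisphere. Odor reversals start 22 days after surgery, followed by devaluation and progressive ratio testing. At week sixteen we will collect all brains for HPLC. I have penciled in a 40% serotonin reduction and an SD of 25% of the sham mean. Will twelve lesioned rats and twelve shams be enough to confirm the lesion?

Plan on a difference of approximately zero at week sixteen. Your lesion may remove around 80% of orbitofrontal serotonin at three weeks, but levels can be back to sham by about three months. The cell bodies mostly survive and probably send in new axons. A lasting partial deficit is a reasonable expectation for medial prefrontal cortex, but it is unsafe for your target.

Start by writing the postoperative week beside each task. Your reversals are well placed. If devaluation is equally important, bring it forward, since an absent effect later on could simply mean that serotonin had returned.

Next, request a dedicated verification cohort, including its own shams. Use identical surgery and collect it on day 22. If you intend to say that depletion persisted through devaluation, request another collection for that stage.

Justify the chemistry numbers from the day-22 comparison. With two-sided alpha at 0.05 and 80% power, rats per group are approximately 16 × (SD/difference)² + 1. Your SD gives 16 × (25/80)² + 1, which rounds up to three. The approximation is rough at such small sizes and you may lose animals, so I would ask for five per group. Chasing a hypothetical 10-point remainder at the end would take about 101 per group. Justify behavioral numbers separately.

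In the same tissue run, measure dopamine, noradrenaline and adjoining cortex. Test raw concentrations against shams, because medial prefrontal serotonin may rise and distort a within-rat comparison.

Finally, state that the week-sixteen assay documents recovery and that normal values will neither exclude a rat nor indicate failed surgery. The early cohort vouches for the technique, though not for every behavioral animal.

These expectations come from limited data in one strain, with early and late animals treated somewhat differently. A small residual loss is possible, and your two collections will provide a local check.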